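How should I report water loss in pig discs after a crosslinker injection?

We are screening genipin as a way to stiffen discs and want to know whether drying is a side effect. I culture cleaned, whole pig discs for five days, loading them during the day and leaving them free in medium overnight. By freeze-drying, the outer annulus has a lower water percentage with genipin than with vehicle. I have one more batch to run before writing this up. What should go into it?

Add a day 0 group from the same pigs, sampled on the day of dissection before any culture. Once muscle and ligament are removed, control outer annulus can swell beyond its fresh water content. Treated tissue that merely stays where it began then looks dried out, and your two groups cannot distinguish that from real loss.

Support for this is limited and comes from bovine papain work, with mixed findings elsewhere. Compare a few fresh and vehicle discs first to see whether yours swell and how many pigs you need.

For the main batch, randomly assign each pig's discs to day 0, vehicle or genipin. Use one washing routine, since rinsing can add water, and write down an equivalence margin beforehand. Collect all cultured discs at the same stage, such as after overnight recovery.

Take separate pieces of about 50 mg from the outer annulus, inner annulus and nucleus, because the swelling may affect only the outermost region. Weigh them at once and freeze-dry until the mass stops changing. Water (%) is 100 × (wet − dry)/wet. Estimate all three pairwise group differences in each region, with pig as a blocking factor and confidence intervals adjusted for multiple comparisons.

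- If genipin is below day 0, you have evidence of drying.
- If vehicle is above day 0 and the genipin-minus-day-0 interval fits inside your margin, say that treated discs lacked the swelling seen in culture. That does not establish a benefit, and a nonsignificant difference alone is not a match.
- If vehicle is above day 0 and genipin is below it, give both amounts.

Finally, verify crosslinking independently, just as you would verify an enzyme by measuring glycosaminoglycan. Weighing says little about the matrix and cannot separate bound from free water.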